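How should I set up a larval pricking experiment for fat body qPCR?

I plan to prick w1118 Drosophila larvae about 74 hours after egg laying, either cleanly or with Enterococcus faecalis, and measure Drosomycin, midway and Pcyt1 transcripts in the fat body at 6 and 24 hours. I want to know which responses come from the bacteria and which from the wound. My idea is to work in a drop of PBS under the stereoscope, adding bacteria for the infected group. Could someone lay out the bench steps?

Pricking in a PBS drop is the usual choice, but at this age gut and fat body can burst out through the hole. You then lose both the larva and the tissue you wanted. Try pricking under mineral oil first. It may prevent this, though how much it helps, and whether it matters more than technique, are unsettled.

1. Stack eight sheets of parafilm and pipette 50 µL of mineral oil on top.
2. Dip the infection group briefly in E. faecalis at OD600 10 in PBS, then move them to the oil. Buffer is fine while they are intact. Clean-prick and unwounded larvae go straight into clean oil.
3. Prick the side of abdominal segment 7 or 8 with a tungsten carbide needle that has a 1 µm tip.
4. Keep all groups, wounded or not, in oil on ice for ten minutes, then put them on fresh food.
5. Throw out any larva with protruding tissue, and dissect pricked animals only if they have a melanized clot at the site. Dissect in PBS as usual.

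Collect unwounded and clean-prick controls at both 6 and 24 hours. For roughly the first day, a sterile wound lowers midway and raises Pcyt1 much as infection does, so those shifts alone cannot be credited to the bacteria. If you confirm infection by whole-larva 16S rRNA, add dipped but unpricked larvae to account for surface and swallowed cells.

Before the main run, prick about 30 larvae in each medium yourself, alternating PBS and oil with the same needle, site and time on ice. Count extrusions, then count survivors with clots the next day. If both groups fare badly, practice needle depth and handling. If both fare well, stay with PBS. If oil leaves clearly more intact survivors, use it for the qPCR experiment.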